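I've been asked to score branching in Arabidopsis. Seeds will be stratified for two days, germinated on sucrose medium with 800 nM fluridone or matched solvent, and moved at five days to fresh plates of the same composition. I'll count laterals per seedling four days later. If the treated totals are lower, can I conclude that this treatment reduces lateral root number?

Solvent toxicity wouldn't explain it, since both groups get the same amount. What makes me pause is taking one total across a transfer, because pooling parts that react differently can bury a response. Kidney cells lacking the protein Rac1 have excess contraction signalling just before division, but extracts of mixed stages can look normal.

For that to happen here, I'd need root that grew before exposure. Seedlings first meeting fluridone at transfer gain laterals on that older stretch and lose them on new growth, so totals can hide the gain.

Mine will have been on fluridone since germination, and the move only renews their medium. There is no previously untreated zone to separate. I'll count whole roots as planned, and read lower totals as fewer laterals under continuous treatment.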